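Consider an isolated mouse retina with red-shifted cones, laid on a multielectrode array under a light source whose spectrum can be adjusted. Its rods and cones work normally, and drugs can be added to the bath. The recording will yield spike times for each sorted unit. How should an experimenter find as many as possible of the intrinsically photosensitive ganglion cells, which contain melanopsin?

Most people would block synapses and look for responses to 10 s light steps. But firing reflects rod, cone and melanopsin signals together, and there are two ways to isolate the last.

Removing rod and cone input gives set B, the units that still respond. Currents too weak to change firing stay invisible.

Holding that input equal gives set S. Before adding drugs, interleave cone-matched, melanopsin-high and melanopsin-low steps, bright enough that rods should transiently saturate. Select units with extra sustained or prolonged firing to the high spectrum and no equivalent onset increase.

For reasons still uncertain, these sets can barely overlap. The putative count is therefore

N = |B| + |S| − |B ∩ S|.

B alone can be just a third of N. On thin evidence, a third of each set could be false, which melanopsin knockouts let you check.

Because labs get different results, pilot both tests. Abandon S if its additional units do not exceed chance with shuffled trial labels. If 60 s blockade steps recover most of them, use longer steps. Otherwise, report N alongside each set.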